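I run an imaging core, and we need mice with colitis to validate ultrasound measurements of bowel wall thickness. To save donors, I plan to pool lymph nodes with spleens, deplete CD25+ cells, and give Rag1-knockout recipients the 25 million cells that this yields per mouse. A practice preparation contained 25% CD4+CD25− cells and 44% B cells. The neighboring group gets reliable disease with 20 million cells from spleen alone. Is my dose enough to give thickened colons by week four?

Your dose may be too high to give colitis. Multiply the viable total by each fraction: you would inject about 6.3 million CD4+CD25− cells and 11 million B cells. Your neighbors probably deliver only about 3 million CD4 cells, because spleen is poorer in T cells than lymph nodes are.

Around 6 million conventional CD4 cells can restore regulation, partly by converting into regulatory T cells, when B cells and CD25−Foxp3+ cells accompany them. Ten million B cells are enough, as is a Foxp3+ remnant of about 1% of CD4 cells, which CD25 depletion readily leaves behind.

Add Foxp3 to your inoculum stain, and reduce the dose to 12 million total cells, which supplies 3 million CD4+CD25− cells. Alternatively, purify the CD4 cells, which remain colitogenic at 6 to 10 million.

These figures rest on limited evidence from spleen cells in Rag2-deficient hosts, so pilot your mixture beside the neighbors' preparation. Check blood Foxp3 frequencies on days 14 and 28, and confirm inflammation histologically around day 28 before using these animals as ultrasound positives.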